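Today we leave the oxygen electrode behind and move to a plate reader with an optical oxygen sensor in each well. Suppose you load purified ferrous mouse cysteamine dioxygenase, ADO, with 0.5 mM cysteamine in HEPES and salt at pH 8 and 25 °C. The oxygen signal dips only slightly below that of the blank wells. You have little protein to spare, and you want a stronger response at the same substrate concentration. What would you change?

Shallow traces arise when the enzyme consumes oxygen slowly and the air keeps replacing it. ADO is slow in plain buffer, whichever instrument watches it, apparently because much of the cysteamine binds the iron through its thiolate alone. Concentrated glycerol seems to favor productive binding through both thiolate and amine. At 55%, expect roughly sevenfold faster turnover well below KM, despite the viscosity. A few percent will hardly help.

So, for each milliliter, take 688 µL of 80% glycerol by volume, 40 µL of 0.5 M HEPES at pH 8 and 50 µL of 1 M NaCl. Water, enzyme and substrate make up the rest. Subtract any glycerol your enzyme brings, equilibrate with air, and add fresh cysteamine last.

Could you use sucrose, PEG-200 or bovine serum albumin instead? No, those inhibit.

The evidence is limited, so run 0, 40 and 55% glycerol, each with enzyme-free wells. And remember that glycerol slows oxygen resupply, which itself deepens the dip. Confirm your gain by measuring hypotaurine in gently aerated reactions, then hold glycerol constant across every plate.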